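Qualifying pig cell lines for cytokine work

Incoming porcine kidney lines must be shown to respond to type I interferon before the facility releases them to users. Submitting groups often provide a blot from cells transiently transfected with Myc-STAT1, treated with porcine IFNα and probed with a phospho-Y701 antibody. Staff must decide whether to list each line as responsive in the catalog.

1. Base the listing on endogenous STAT1 in untransfected cells wherever antibodies allow. Plasmid-driven STAT1 can be phosphorylated without receptor input, so a submitted band could pass an unresponsive line.
2. Include untreated wells, and run a matched IFNAR1 knockout with and without cytokine. These reveal how much signal needs stimulation and how much needs the receptor. Support for the artifact is narrow, and some cells show none, so its presence in pig cells must be checked.
3. If the tag is essential, try decreasing plasmid amounts until the knockout is nearly blank and normal cells respond clearly. This remedy is plausible but unproven.
4. Add empty-vector wells to trace background. A vector-induced band that disappears in knockouts suggests secreted interferon, whereas one that tracks STAT1 dose in knockouts suggests overexpression.
5. Score tagged and native bands separately in whole lysate. Native STAT1 may also be activated in transfected cultures, making it an unreliable reference.
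6. Record (phospho/total after treatment) ÷ (phospho/total without treatment). Release requires a value well above one, with the knockout near one.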